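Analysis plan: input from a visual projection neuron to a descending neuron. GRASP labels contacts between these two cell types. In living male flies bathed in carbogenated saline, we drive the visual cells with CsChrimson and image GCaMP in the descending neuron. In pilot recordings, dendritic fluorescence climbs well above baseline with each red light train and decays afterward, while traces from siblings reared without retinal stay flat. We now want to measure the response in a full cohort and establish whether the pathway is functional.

All recordings will be made in ordinary saline. Inhibition in the intact brain becomes a concern when an anatomically supported target stays silent across stimulation patterns. That situation calls for 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, followed by repeat imaging with drug-matched controls. Our dendrites already respond to every train, so there is nothing to unmask, and blockers would add spontaneous activity to a readable signal.

1. We will use 10-20 males per group, matched for age and mating history. Controls will lack either retinal or the CsChrimson driver and will receive identical illumination.

2. We will image dendrites at the labeled contact site. Any axonal regions will be analyzed separately, because the compartments can respond differently.

3. Each fly will receive four 5 s trains of 10 ms red pulses at 40 Hz, spaced 20 s apart.

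4. For each trial, we will calculate ΔF/F = (F − F0)/F0, where F0 is the mean fluorescence from 10 s to 0.2 s before light onset.

5. We will subtract the mean ΔF/F of the last prestimulus second, then integrate from onset until 1 s after offset.

6. We will average the four integrals to obtain one value per fly, since trials from the same animal are not independent.

7. We will compare experimental flies with each control group using Mann-Whitney tests and Holm correction. Figures will show each fly's value alongside mean traces, so that readers can judge the response timing.

A stimulus-locked increase exceeding both controls will be reported as evidence of a functional pathway in males under drug-free conditions. We will not call it monosynaptic, because an intervening neuron could carry the signal.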